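Anyone who cuts paraffin sections would expect the formalin, solvents and hot wax to finish off a fluorescent reporter. Apparently a strongly expressed one can still be imaged after simple dewaxing, probably because there was so much to begin with. The lengthy antibody workaround may be unnecessary.

My other reading concerned milk stored in ethanol. An enzyme treatment that removes host DNA should then destroy the damaged bacteria's DNA as well, yet enough can escape to be sequenced, for no established reason. In both, the predicted loss is worse than the real one.

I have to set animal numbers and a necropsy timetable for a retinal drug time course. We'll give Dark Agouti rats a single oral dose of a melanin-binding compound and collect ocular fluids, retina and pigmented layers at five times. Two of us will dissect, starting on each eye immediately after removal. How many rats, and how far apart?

Both answers inherit an unexamined choice, that the sample must be unprocessed to be measurable. Analytes are often hardier than that. My compound, like the reporter or the bacterial DNA, may tolerate preservation, while my workaround, fresh dissection, contaminates retina with drug-loaded pigment. Replication would just give me a precise overestimate, and perhaps a falsely slow decline.

Brief formalin treatment gives cleaner retinas with near-fresh drug levels in pigmented rats, although albinos fare worse. The retention isn't understood and the support is slight, so I'll budget pilot animals for fixed-versus-fresh recovery in unseparated posterior tissue, plus a few for variation among fixed retinas. That variation will set my group size.

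For the timetable, each rat needs fluid sampling in situ, enucleation, then 90 minutes in 10% neutral buffered formalin at room temperature. Less leaves the layers soft and more makes them brittle, so eyes mustn't queue in fixative. I'll stagger dosing and euthanasia by the time it takes us to dissect one pair.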